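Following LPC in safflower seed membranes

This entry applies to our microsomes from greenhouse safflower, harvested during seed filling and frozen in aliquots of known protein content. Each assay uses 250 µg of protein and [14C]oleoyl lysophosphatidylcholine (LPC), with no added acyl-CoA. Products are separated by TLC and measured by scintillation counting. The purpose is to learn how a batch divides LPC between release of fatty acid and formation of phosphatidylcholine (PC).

1. Measure the LPC already in the batch. Isolate it from a lipid extract by TLC, prepare methyl esters, and quantify them by gas chromatography with an internal standard. Expect around 14 nmol/mg, but use your own value because the dose depends on it.

2. Match the addition to that pool. This is the most important step, since a large excess can make free fatty acid the main product and hide transacylation. At 14 nmol/mg, a 250 µg aliquot contains E = 3.5 nmol, so add A = 3 to 3.5 nmol. Improve weak signals by raising specific activity.

3. Incubate at 30 °C, sampling over about 15 minutes. Include tubes at 0.5, 1, 2 and 5 times E. Little evidence defines where the products shift, so these tubes check your own batch.

4. Develop the extracted lipids halfway in chloroform/methanol/acetic acid/water (90:15:10:3). Dry the plate, then develop it fully in heptane/diethyl ether/acetic acid (70:30:1). The first solvent resolves polar lipids, and the second separates diacylglycerol (DAG) from fatty acid.

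5. Record PC plus DAG counts as T and fatty acid counts as H. The transacylated share is T/(T + H). DAG belongs in T because it probably forms from new PC by headgroup exchange, and it can hold roughly half as much label as PC.

6. Calculate effective specific activity as S = stock value × A/(A + E), then estimate nmol of PC formed as T/(2S). Native LPC dilutes the tracer, so uncorrected amounts are about half what they should be. The estimate assumes that both sources mix and react alike.

7. Digest the PC with phospholipase A2 to check its origin. Transacylation of oleoyl-LPC labels both positions similarly, while residual acyl-CoA leaves about 90% at sn-1.

8. Run choline-labelled LPC in parallel. Label should reach PC and glycerophosphocholine. Labelled phosphocholine suggests that phospholipase C is generating DAG.

9. Report the result as partitioning in vitro, because these conditions establish neither maximal rates nor flux in seeds.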